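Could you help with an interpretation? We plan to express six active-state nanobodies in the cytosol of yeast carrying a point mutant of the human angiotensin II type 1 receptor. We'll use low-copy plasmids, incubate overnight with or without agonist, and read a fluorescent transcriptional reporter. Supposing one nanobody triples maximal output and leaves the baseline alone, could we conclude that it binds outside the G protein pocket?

Your argument goes from a cell's total output to a binding site, although the binder is present while its target is being made. A stabilizing partner can then change how much target reaches its workplace, as well as how each molecule performs.

Below reporter saturation, your fold change is roughly the change in surface receptor multiplied by the fraction of signaling each receptor retains. Six times the receptor, each working at half strength, would give your tripling. You could therefore dismiss a true pocket binder as binding elsewhere.

So no, that conclusion wouldn't follow. With this receptor in yeast, active-state nanobodies can increase maximal output twofold to more than tenfold without raising the baseline, apparently because chaperoning outweighs competition with G protein. Other pairs inhibit, so direction and binding site don't predict each other.

Retransform the clone, then measure surface receptor beside an irrelevant nanobody. Put a small luciferase fragment on the receptor's extracellular end and anchor its complement in the periplasm. If chaperoning is responsible, surface gains should track signaling gains. Check specificity with an unrelated receptor and state preference with an agonist-affinity shift, and locate the site by direct competition using purified proteins.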